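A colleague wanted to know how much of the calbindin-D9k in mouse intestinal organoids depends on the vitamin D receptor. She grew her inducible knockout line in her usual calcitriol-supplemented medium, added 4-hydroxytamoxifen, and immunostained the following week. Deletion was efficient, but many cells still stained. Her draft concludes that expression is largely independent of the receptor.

That conclusion is premature. Calcitriol was present before deletion, so the staining could be left over from earlier induction. She should grow knockout and control organoids without calcitriol until staining is low, delete the receptor, verify its loss, and only then restore calcitriol. Some wells of each should stay unsupplemented. With induction defined as restored minus unsupplemented signal, dependence is 1 − (knockout induction / control induction). Because this approach is borrowed from another receptor, she must first confirm that withdrawal lowers calbindin in control organoids and that restoration brings it back.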